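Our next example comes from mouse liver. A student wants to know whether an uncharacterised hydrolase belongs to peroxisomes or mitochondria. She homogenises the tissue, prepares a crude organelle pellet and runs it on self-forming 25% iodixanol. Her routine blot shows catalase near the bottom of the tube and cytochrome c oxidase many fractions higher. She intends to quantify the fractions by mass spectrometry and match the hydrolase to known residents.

Should she change anything? Recall when a gradient disappoints. At equilibrium it sorts by density, so organelles that band together give similar profiles. That can happen to peroxisomes and mitochondria from cultured human cells on 8–18% iodixanol. Gentle lysis and finely stepped pelleting can then do better, probably by exploiting size, although pelleting struggles with peroxisomes versus endoplasmic reticulum, reticulum versus plasma membrane, and lysosomes versus mitochondria. Support for that advantage comes from one cell line, and experience varies between laboratories, so always blot your own fractions.

Now look at her catalase. It lies well below the mitochondrial marker. Her peroxisomes band denser, as expected for liver that is pelleted first and then run on this heavier gradient. Density already distinguishes her pair.

So she goes ahead. She quantifies each replicate's fractions in one multiplex, divides each protein's signals by their total, and compares the hydrolase's full profile with several markers for each organelle. If it consistently follows one set, she assigns it there.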